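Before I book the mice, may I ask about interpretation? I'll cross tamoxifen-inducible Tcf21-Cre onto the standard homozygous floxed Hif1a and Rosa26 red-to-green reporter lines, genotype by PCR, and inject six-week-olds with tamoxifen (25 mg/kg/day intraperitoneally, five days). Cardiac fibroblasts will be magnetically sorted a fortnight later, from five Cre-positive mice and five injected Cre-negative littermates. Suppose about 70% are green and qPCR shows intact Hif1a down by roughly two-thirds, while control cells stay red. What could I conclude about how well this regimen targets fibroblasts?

Picture a Tcf21-expressing fibroblast during your injections. Each dose sends Cre into its nucleus for hours, giving it repeated chances to recombine the reporter and both Hif1a alleles. Any excision is permanent. Over the next fortnight it clears its old Hif1a message and accumulates green protein, although some red may linger.

Could that cell have active Cre but damaged or inaccessible loxP sites? To mislead you, this would have to affect a sizeable share of cells. These are established alleles, Rosa26 is open chromatin, and fibroblasts transcribe Hif1a. An inherited defect would also fit poorly with two separate loci responding to nearly the same extent, so I would dismiss this.

At harvest, the cell experiences ischaemia, warm digestion and a wait on the magnet. It may stabilise HIF-1α protein and switch on stress genes, but it cannot regain the exon or lose its colour in that time, and your controls undergo the same handling. It may also be sorted alongside a few non-fibroblasts. If those made up 10% of the sample, true targeting would be roughly 78%, which changes little.

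You could conclude that this regimen recombines about 70% of the sorted cardiac fibroblasts and removes roughly two-thirds of intact Hif1a, with the two readouts agreeing well. The red controls show that switching requires Cre, though they do not test tamoxifen-independent activity. That is good but incomplete targeting, so expect a mosaic with about 30% unlabelled cells, and do not assume that every green cell has lost both alleles.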